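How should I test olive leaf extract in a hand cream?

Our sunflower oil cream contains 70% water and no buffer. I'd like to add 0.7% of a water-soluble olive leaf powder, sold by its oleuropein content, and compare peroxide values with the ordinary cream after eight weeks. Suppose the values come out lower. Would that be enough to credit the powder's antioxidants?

You also need to know that the creams had the same pH, and the oleuropein figure cannot tell you. In milk-free margarine, a commercial green tea extract lowers the water phase by more than three pH units even though its advertised catechins are very weak acids. That does not establish what olive leaf powder does, so regard its pH as unknown. It matters because acidity generally increases the solubility of iron and copper, which take part in oil oxidation.

Look over the full specification first. Your dose works out to about 10 g per litre of water, so dissolve that concentration of your own lot in the cream's actual water phase. Measure it with a calibrated electrode next to a portion without powder.

Matching readings mean your ordinary cream already serves as the control. Otherwise, make a third cream without powder, adjust its water phase to the powder solution's pH, and judge the eight-week peroxide values against that cream.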